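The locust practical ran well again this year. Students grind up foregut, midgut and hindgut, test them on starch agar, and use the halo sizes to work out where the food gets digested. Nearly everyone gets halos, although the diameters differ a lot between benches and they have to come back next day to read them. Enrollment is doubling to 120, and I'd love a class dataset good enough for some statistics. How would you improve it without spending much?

I'd switch to a starch-iodine assay in tubes, read on a colorimeter. It uses much the same reagents and gives a rate within the session. Halo diameter grows only with roughly the logarithm of enzyme concentration, and also depends on agar depth and timing.

- Have 60 pairs each dissect one locust, or 30 groups of four to save animals. Use one stage and feeding regime, and provide a photograph showing where to cut, with the ceca assigned to the midgut.
- Weigh each region with its contents, grind in 1 mL of cold phosphate buffer (50 mM, pH 6.5, with 10 mM NaCl), and spin or let settle. Prepare all reagents as single class batches.
- Mix 0.1 mL of extract with 0.5 mL of 0.2% soluble starch, previously boiled to dissolve it. After ten minutes at 30°C, stop with 0.5 mL of 0.2 M HCl.
- Add 4 mL of dilute iodine (0.01% in 0.1% KI) and read near 600 nm. Run duplicates, plus a time-zero tube for each extract with the acid added first.
- Convert the fall in absorbance to starch digested per minute using a shared standard curve, both per region and per mg of tissue.

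Try it beforehand to find dilutions that consume under half the starch, as the midgut may need tenfold or more. Giving every bench the same reference amylase also lets students separate handling error from variation between locusts.

Collect raw readings in one spreadsheet, average the duplicates, and compare regions by repeated-measures ANOVA with locust as the subject. Expect substantial foregut activity, because saliva and midgut fluid both reach the crop, which makes a good discussion point. Grinding whole regions also counts enzyme in the wall that may never meet the food. This may matter little for locust amylase, but you can check in your trial run that the contents alone rank the regions the same way.

If you have no colorimeters, time how long drops of the reaction take to stop turning iodine blue on a spotting tile. If you'd rather keep the plates, use measured agar volumes, identical wells and loads, and a reference dilution series on each, then stain and photograph them yourself to save the return visit.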